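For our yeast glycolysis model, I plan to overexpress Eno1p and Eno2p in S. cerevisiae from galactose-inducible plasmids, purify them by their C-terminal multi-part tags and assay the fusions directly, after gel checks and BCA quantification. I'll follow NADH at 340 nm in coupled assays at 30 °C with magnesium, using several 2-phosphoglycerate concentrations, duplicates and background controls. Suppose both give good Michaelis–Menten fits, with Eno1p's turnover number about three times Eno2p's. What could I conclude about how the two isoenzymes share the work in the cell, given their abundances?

Enolase works as a dimer, and your turnover numbers divide rate by total protein, so they describe the tagged preparations, inactive molecules included. A bulky C-terminal tag can disturb folding or assembly, and overexpressed subunits can pair with endogenous enolase. Gels, BCA and good fits won't reveal lost activity. Sharing a tag helps, but two preparations could still differ threefold in active fraction.

So I couldn't yet conclude that Eno1p does three times the work per molecule. I'd remove the tags and compare independent preparations, checking activity against native enolase. If the ratio survives, estimate each share from abundance, turnover number and saturation at cellular substrate and product concentrations.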